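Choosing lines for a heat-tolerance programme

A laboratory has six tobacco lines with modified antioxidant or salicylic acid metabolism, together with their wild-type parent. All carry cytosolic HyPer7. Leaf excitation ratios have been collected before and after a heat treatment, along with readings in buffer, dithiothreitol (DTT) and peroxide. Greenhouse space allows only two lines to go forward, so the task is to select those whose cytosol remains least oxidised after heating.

A ranking is only as sound as the minimum assigned to each line. DTT sometimes oxidises HyPer7 in plants with altered redox balance. Because a raised minimum lowers the score, individual DTT calibration can select the very lines whose references have failed. Evidence for this reversal is confined to transient expression in one species, so examine every line, heated and unheated.

1. Compare 10 mM DTT with buffer after three minutes. Exclude DTT references that show no drop.
2. Co-express cytosolic ascorbate peroxidase, without DTT, beside a control lacking it. Define Rmin by the single treatment giving the largest reproducible decrease.
3. Determine Rmax after three minutes in 10 mM peroxide, without the added enzyme, and verify saturation over 0.1–10 mM.
4. Rank by 100 × (R − Rmin)/(Rmax − Rmin), which is an index and gives no peroxide concentration.

If any line lacks a usable minimum, apply wild-type endpoints to all under matched imaging conditions, and declare this. Where maxima differ, rank ratios relative to wild-type mock instead. Before committing greenhouse space, confirm that the winners also stand out in the uncalibrated ratios.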